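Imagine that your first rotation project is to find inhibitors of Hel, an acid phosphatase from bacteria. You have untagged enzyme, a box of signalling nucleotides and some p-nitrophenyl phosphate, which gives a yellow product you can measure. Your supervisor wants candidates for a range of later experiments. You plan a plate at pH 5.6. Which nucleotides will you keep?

If you keep only those that slow that plate, you will throw away cyclic AMP. At 100 µM it makes Hel faster at pH 5.6. At pH 8, it makes Hel slower. You would have had an inhibitor in your hand and called it an activator.

So run every candidate at both pH values before you reject it. Subtract the blanks, and compare each rate with a ligand-free control in the same buffer. Keep whatever reproducibly inhibits on either plate, then confirm it at the pH and in the buffer you actually need.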